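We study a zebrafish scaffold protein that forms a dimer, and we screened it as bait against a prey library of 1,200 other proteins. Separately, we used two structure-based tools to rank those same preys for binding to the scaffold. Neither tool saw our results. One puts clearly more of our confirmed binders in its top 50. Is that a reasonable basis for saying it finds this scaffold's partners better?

Best answer: Look at whether the bait appears among the ranked candidates. Your library contains only other proteins, so it does not, and your reading is reasonable.

Dimers distort these comparisons when proteins are scored against themselves. Those pairs bind so much more often that a tool can collect true hits without identifying any partner, and they then need their own evaluation. Although your scaffold dimerizes, neither tool could get credit for that. Report the two hit counts out of 50 with confidence intervals, and limit the claim to this bait.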